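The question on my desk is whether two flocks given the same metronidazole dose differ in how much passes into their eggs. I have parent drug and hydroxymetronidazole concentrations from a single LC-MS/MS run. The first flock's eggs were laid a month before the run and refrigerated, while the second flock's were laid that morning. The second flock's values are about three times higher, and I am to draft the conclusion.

I must get eggs with matching storage before comparing flocks. That means homogenising both sets on collection, freezing aliquots immediately at −20 °C and measuring within a month, over which both compounds keep.

A month at 4 °C can remove roughly three fifths of the drug and three quarters of its metabolite, enough to explain this entire gap. Those proportions are too uncertain to correct the data, though assaying aliquots before and after refrigeration would check them. For now, my conclusion is that these results cannot establish a flock difference.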